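A treatment meant to abolish an activity can leave plenty behind. I've been reading about phosphatase reporters in mice, where heat and an inhibitor supposedly remove the animal's own activity. Kidney extracts can stay highly active anyway, through an unidentified enzyme, so the reporter gets credit for signal it never made.

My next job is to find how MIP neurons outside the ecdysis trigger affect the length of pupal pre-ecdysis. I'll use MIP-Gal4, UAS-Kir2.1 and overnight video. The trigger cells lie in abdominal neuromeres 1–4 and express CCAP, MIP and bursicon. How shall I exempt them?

I too would be trusting a suppression in one particular place, and blaming whatever survived on something else. Gal80 is my heat treatment, and the trigger cells are my kidney, though the mechanisms differ. Surviving Gal4 activity should lengthen pre-ecdysis, by an unknown amount, and could hide a shortening.

Unlike kidney background, that can't simply be subtracted, so I need better suppression. CCAP-Gal80, the obvious line, leaves MIP-Gal4 partly active there, whereas Burs-Gal80 and Pburs-Gal80 suppress it in larval stains. I'll take Pburs for its narrower pattern, accepting that neuromeres 8–9 should stay unprotected. Using UAS-mCD8-GFP with my driver, I'll check at pupal ecdysis that the trigger cells are peptide-positive and GFP-negative.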